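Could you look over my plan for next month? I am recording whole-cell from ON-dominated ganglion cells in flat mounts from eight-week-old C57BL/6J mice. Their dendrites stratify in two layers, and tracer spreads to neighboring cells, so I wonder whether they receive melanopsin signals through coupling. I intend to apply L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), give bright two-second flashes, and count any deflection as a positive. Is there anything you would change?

Yes. Above all, add 1 μM ACET before scoring anything. Your cells may receive OFF bipolar input, and 40 μM DNQX can leave some of it working. The likely route is kainate receptors containing GluK1, which ACET selectively blocks. In your current bath, a cell with no melanopsin input could hyperpolarize modestly for as long as the light is on, then burst. You would count that as a positive.

Here is how I would proceed.

1. Lengthen the flashes to about 15 seconds, and cover roughly 11 to 13.5 log photons/cm²/s. You need both time course and intensity dependence.
2. Run that series in control medium, after L-AP4, after adding D-AP5 and DNQX, and after adding ACET. Watch for a reversal in L-AP4, which reveals OFF input that the ON response was masking.
3. Measure the final five seconds against baseline along the lower voltage envelope, so spikes distort the value less. Assess firing after offset separately, and don't accept lost transients as complete blockade.
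4. Run matched recordings on the same clock with ACET omitted. This tells you whether the first three drugs were still washing in.
5. Classify what remains. Leakage is hyperpolarizing, fairly constant across intensities and largely removed by ACET. Melanopsin input persists in ACET as a gradual depolarization that needs about 12 log units, increases with brightness and decays over many seconds.
6. Stain the filled cells and their coupled neighbors for melanopsin to help separate intrinsic from relayed responses.

Please treat your first recordings as a check on whether this happens in your hands. The evidence covers a single bistratified type, the receptors' location is inferred, and reports vary among labs. Array recordings can look fully blocked without ACET, but spikes alone cannot exclude a residual hyperpolarization, so base your decision on voltage.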